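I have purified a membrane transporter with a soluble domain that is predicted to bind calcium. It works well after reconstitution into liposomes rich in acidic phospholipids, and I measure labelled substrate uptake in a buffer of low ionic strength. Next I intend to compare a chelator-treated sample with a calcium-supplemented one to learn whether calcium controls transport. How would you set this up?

Hold free magnesium at about 1.5 mM in both samples, and supply magnesium from reconstitution onwards. Use EGTA as the chelator, since EDTA would capture the magnesium too. Without replacement cations, acidic vesicles at low salt can stop accumulating substrate, so even an unregulated transporter appears to need calcium. Then delete the soluble domain and repeat the comparison. An equal response means that domain is not the cause. Membrane destabilisation is the likely explanation, but it rests on indirect evidence from one carrier, so measure leakage if the mechanism matters.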